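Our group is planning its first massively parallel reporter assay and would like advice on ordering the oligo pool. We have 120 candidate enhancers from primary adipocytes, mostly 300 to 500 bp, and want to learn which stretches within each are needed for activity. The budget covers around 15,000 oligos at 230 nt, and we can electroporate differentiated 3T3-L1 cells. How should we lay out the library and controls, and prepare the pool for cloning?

I'd tile each enhancer with 200 bp windows every 25 bp, leaving 15 nt per end for primers.

- Allocate about 1,100 oligos to tiles, 12,000 to scanning 10 bp blocks in two or three tiles spanning each enhancer, and 500 to scrambled negatives, inactive genomic regions and positives such as the Fabp4 enhancer. Use two different replacements per block, since either can create sites. Check the scans before calling a stretch dispensable, since one tile can work without sequence that another needs.
- Exclude your cloning sites. Amplify with high-fidelity polymerase for roughly 10 to 14 cycles, adding random barcodes.
- Clone, aiming for 30 to 50 barcodes per oligo, sequence to pair them, then insert the promoter and reporter between oligo and barcode.

Pilot the electroporation first, because adipocyte delivery will limit coverage. If it's poor, screen tiles first and scan only active ones.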